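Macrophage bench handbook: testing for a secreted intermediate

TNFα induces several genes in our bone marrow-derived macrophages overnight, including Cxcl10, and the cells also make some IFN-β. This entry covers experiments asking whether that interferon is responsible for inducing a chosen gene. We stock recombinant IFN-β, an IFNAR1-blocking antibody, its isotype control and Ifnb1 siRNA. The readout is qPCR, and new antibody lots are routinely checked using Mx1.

1. Require the antibody to block IFN-β induction of your chosen gene before you interpret any negative result. Genes sharing a receptor can saturate at widely separated doses, so Mx1 could fall tenfold while a more sensitive target stays fully induced. Steps 2 to 4 establish the dose.

2. Run an IFN-β dilution series overnight, measuring your gene and Mx1. Extend it until your gene matches untreated cells. Do not assume which is more sensitive. There is less concern if yours is unsaturated and needs at least as much interferon as Mx1.

3. Work out how much signal survives. Find the antibody-treated Mx1 value on the Mx1 curve, and check that the corresponding dose barely induces your gene. For simple competition, effective ligand is L/(1 + B/K), where L is ligand concentration, B is blocker concentration and K is the blocker's dissociation constant. Antibodies may depart from this model, so favor the measured estimate.

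4. Titrate the antibody against IFN-β sufficient to induce your gene fully and cover likely endogenous exposure. Adopt a nontoxic dose that holds the gene near baseline, because weaker blockade can conceal complete dependence.

5. Treat cells with vehicle, TNFα or IFN-β, each with blocking antibody or isotype control. The IFN-β pair verifies blockade on the day.

6. Silence Ifnb1 as a separate test, and assay IFN-β in lysate and supernatant. Very little protein may be enough, so neither a low reading nor an ineffective partial knockdown excludes it. If only silencing works, consider inadequate blockade, off-target effects or action within the cell.

7. Match the claim to the control. Unchanged TNFα induction with verified blockade of your gene supports IFNAR independence under these conditions. If that control failed or was omitted, record: "Induction was unchanged, but adequate blockade was not established, so IFN-β may still contribute."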